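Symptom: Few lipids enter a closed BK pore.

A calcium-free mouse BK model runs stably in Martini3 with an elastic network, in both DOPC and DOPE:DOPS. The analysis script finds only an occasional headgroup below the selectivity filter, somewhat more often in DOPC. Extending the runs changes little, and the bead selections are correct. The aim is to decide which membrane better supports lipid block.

Likely cause: The cavity has stayed hydrated. The network may prevent the rearrangements that dry it in atomistic simulations, so longer runs need not help.

Check: Count cavity water, since this behaviour is thinly documented and may vary between networks. Multiply beads by about four to estimate water molecules or lipid heavy atoms. Block involves roughly 20 or more heavy atoms from tails, which a few headgroups do not supply.

Fix: Pair each wet system with a dry one. Remove its cavity water and add a water-only potential, V = ½k(R − r)², acting where the distance r to the cavity centre is less than R. Start at R = 1.1 nm and tune R and k to empty the cavity alone. Rerun both conditions with backbone restraints of about 1 kJ/mol/nm², confirming that the sphere stays in the cavity. Collect tens of microseconds each, preferably over independent builds.

Interpretation: Give wet and dry membrane differences separately. Expect more lipid after drying, and be prepared for the DOPC advantage to disappear. If it does, describe it as a property of the hydrated pore.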